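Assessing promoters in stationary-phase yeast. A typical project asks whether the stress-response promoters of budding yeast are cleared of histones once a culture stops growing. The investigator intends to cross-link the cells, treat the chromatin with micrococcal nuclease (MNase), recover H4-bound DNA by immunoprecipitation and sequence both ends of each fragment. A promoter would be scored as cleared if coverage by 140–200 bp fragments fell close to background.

This score cannot establish clearance. In cross-linked budding yeast, many promoters with such troughs produce short, histone-associated fragments on light digestion. The window omits them, and merely widening it lets the abundant nucleosomal fragments swamp them. The first three steps below matter most.

1. Prepare a very light digest and another with at least ten times as much MNase. Immunoprecipitate H4 from each, retaining small DNA throughout.

2. Partition the fragments into a class under 140 bp and a class of 140–200 bp. Confirm on a length histogram that the boundary is just below the nucleosome peak.

3. Express each class as counts per million (CPM) of its own total, and plot both around transcription start sites for each digest. Look for a light-digest short-fragment peak within the trough.

4. Compute depth as fragment count × 170 bp / mappable genome size. Values of 240 overall and 1.3 for light-digest short fragments still forfeit half or more of callable positions, so exceed both generously.

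5. For individual sites, call positions from light-digest short fragments. Require five or more fragments, together with either no overlapping ordinary nucleosome or a fourfold normalized excess over the larger class.

6. Fit log2(CPM + pseudocount) against log2(MNase concentration) at each position. Remove the GC trend from the slopes with a LOESS fit of span 0.1, and order them from most negative. Rescale slope and rank to span 1 each, and accept sites until the gradient of the smoothed slope-versus-rank curve falls below 1.

A student might ask, "Is this certain to turn up something at my stress promoters?"

No. The signal occurs at many yeast promoters, which does not guarantee it at these genes in this growth state. If short inserts were lost or depth is low, recover or sequence more before judging. With a very light digest and ample depth, report any peak as histone-associated DNA, and keep the ordinary analysis where there is none.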